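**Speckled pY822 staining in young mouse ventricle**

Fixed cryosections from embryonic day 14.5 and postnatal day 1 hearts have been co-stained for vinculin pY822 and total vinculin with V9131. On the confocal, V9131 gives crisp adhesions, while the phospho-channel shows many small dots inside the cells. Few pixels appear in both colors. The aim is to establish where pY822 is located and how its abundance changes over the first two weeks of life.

**Likely cause**

This is the expected pattern. At these ages pY822 is predominantly punctate and cytoplasmic, and neither V9131 nor V4505 labels that pool in fixed heart. Phosphorylation may change vinculin's conformation and conceal their epitopes. That mechanism remains unproven, and there is no established overlap coefficient to aim for.

**What to do**

Above all, keep the dots in the analysis. Masking on V9131, imaging only borders, or adjusting the stain until the channels agree can remove most of the genuine signal.

1. Verify the dots by removing their epitope. They should disappear in newborn Y822F hearts processed in parallel. If these are unavailable, use phosphatase treatment and a second phospho-antibody, which give weaker assurance.

2. Add postnatal day 14 and uninjured adult sections. Both should be faint beside the embryonic and newborn samples.

3. Draw cardiomyocyte regions from alpha-actinin and junctional regions from N-cadherin.

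4. Image complete cells at high magnification, using single planes or very thin projections. Present individual channels and a merge, with insets covering both interior and edge.

5. Derive thresholds from negative controls, subtract background, and quantify pY822 over the entire cardiomyocyte area.

6. Calculate localization as mean junctional pY822 divided by mean cytoplasmic pY822. Values above one indicate enrichment at junctions. Do not interpret pixelwise pY822/V9131 as the proportion phosphorylated, since the channels detect different pools.

7. Confirm the time course by denaturing immunoblot. The phospho-band divided by the total band should fall with age.

**Limits**

Junctional pY822 can occur in adult rat infarct border zones, neonatal hearts with raised non-muscle myosin contractility, and some epithelial cultures. Those patterns are not the standard for normal development. With a different antibody, phosphosite or fixative, test whether the total antibody sees the modified pool before using overlap as evidence.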